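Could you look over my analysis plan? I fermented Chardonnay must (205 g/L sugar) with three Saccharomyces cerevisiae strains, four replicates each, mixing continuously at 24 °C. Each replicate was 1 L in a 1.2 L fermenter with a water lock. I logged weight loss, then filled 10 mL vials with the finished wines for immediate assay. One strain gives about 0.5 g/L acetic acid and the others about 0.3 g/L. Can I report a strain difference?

A hasty verdict would blame the mixing and throw away a sound comparison. That worry belongs to fermentations run inside needle-vented 10 mL vials. There, shaking makes replicates disagree, probably by bringing in oxygen, and an unshaken 5 mL fill is the most repeatable option tested. Shaking tends to reduce acetic acid at 5 mL, but at 3 mL it sends acetic acid and acetaldehyde far beyond wine levels, even when average CO2 curves look like those of larger shaken vessels.

Your yeast worked in a litre of must under a water lock, where CO2 soon displaces the small headspace and air stays out. The vials only held samples, so analyse as usual.

1. Confirm that every wine has less than 1.5 g/L residual sugar, so that you compare finished fermentations.
2. Divide mass loss by must volume. Expect totals near 0.482 × 205, or about 99 g/L of CO2.
3. Calculate each strain's mean acetic acid, standard deviation and coefficient of variation (100 × standard deviation / mean). Count each fermenter once, averaging any repeat assays.
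4. Run a one-way analysis of variance, inspect the residuals, and use Tukey's test to compare strains.
5. Report the differences with confidence intervals, along with the must, temperature and mixing conditions.

If the intervals exclude zero, you can report a strain effect under these conditions. Both concentrations lie within the ordinary wine range of roughly 0.2–0.6 g/L.

Laboratories do not all find the same effects of agitation, so check your own acetaldehyde values too. Wine normally contains around 20–80 mg/L. Excess air becomes a suspect when both compounds are high across strains, and your acetic acid shows no such pattern.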